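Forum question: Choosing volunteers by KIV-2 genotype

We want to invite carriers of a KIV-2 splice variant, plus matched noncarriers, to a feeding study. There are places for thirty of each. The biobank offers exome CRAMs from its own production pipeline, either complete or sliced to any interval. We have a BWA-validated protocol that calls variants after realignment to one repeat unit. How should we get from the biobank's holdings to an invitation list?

Best answer:

Think about what a slice is. It contains the records that an earlier program assigned to a location, which need not be the records that came from there. When several locations look alike, that assignment depends on the program and its configuration, and cutting out one location makes its mistakes permanent.

The biobank's mapper has had to choose between KIV-2 and very similar kringles nearby. Your variant may occupy just one of dozens of copies, so losing its few supporting reads could put a carrier among the controls. Imported reads could also make a noncarrier look positive. Whether your particular site is affected is unknown, but either mistake would blur the dietary comparison.

Order the complete files. Realigning a slice to one unit can't reverse the original mapping, and the protocol's accuracy applies to the mapping it was tested with. Unless the headers confirm an identical pipeline, decode each CRAM with the biobank's reference, group all reads by name and write paired FASTQ. Map these to the whole genome with the validated BWA version, options and reference. Only then extract KIV-2, realign, call and draw up your invitations.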